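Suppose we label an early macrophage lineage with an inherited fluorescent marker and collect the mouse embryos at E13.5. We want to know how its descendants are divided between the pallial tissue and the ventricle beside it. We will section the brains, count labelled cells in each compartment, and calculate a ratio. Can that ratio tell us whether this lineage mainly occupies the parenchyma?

It can, provided both counts survive preparation. Here, ordinary cryosections on slides undercount the macrophages on the ventricular surface. Some appear in the lumen or down on the glass, although almost all intraventricular macrophages sit on the surface in life. You have no grounds to expect an equal loss from the parenchyma, so taking a ratio does not rescue you. You could invent a preference for the tissue.

So protect the numerator from the start. Fix the entire embryo in 4% paraformaldehyde, overnight, at 4°C. Support the hemisphere in 1% agarose and take 500 µm vibratome slices. Keep each in its gel, and gently cast more 1% agarose around it between two coverslips held 1 mm apart. Let it set, take away the coverslips, and only then immunostain. This sequence gives near-living surface density and position.

For our lineage label, we recount a few fields before and after staining. We also check deep labelling and, where possible, compare parenchymal counts with live images, because agreement there remains to be shown. Then we calculate our ratio from confocal stacks of these slices.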